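Anyone used to injecting leaves with gene-silencing bacteria would expect the same dense suspension to suit a seed soak. With bottle gourd, however, a suspension under half as dense silences far more seedlings, possibly because overload provokes their defences.

Likewise, detergent ought to help free nuclei from frozen shrimp gland. Thawing has already freed them, and the detergent can wreck them, probably by direct attack. In both, extra treatment subtracts from the harvest.

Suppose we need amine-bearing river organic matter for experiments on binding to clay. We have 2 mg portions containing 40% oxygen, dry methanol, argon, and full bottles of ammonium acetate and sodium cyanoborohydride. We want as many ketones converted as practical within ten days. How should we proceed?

A wish for maximum conversion invites maximum dosing, yet many processes deliver most at moderate intensity. Surplus reagent would be our crowded bacteria or needless detergent, leaving fewer amines and understating their effect on binding. Here, however, the additive is essential, and why excess harms is unknown.

Nitrogen-containing signal in river material roughly halves between 10/2 and 50/10 equivalents of ammonium/hydride per oxygen, so begin at 10/2. Each portion holds 2 × 0.40 ÷ 16 = 0.05 mmol of oxygen. In 1 mL of methanol, add 39 mg of ammonium acetate, then 6.3 mg of cyanoborohydride after 30 minutes. Check fivefold lower and higher doses alongside, and acidify in a fume hood because of hydrogen cyanide. Gain conversion by stirring for seven days, and prepare spare portions, since about two-fifths of the carbon will be lost.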